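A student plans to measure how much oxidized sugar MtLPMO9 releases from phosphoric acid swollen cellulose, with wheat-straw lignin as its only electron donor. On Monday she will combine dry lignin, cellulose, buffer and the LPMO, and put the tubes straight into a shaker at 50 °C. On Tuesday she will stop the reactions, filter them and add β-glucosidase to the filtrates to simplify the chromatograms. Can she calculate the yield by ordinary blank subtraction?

Each reading is background plus enzymatic product, S = B + P. A matching blank without LPMO gives B, so P = S − B.

P can understate what these materials deliver when lignin and cellulose spend a day at 50 °C together before the LPMO arrives. Labs differ on that loss, so such a schedule needs checking against simultaneous addition. Here, however, the LPMO is present from the start. The warm day is the reaction itself, and Tuesday's enzyme only processes sugars already released. She should subtract the blank and report the yield as planned.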